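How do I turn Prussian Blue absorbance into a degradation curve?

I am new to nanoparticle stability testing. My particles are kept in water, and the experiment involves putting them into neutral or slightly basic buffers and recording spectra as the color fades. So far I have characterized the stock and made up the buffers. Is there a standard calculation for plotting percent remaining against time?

The spectrum of Prussian Blue depends on pH even when no particles have decomposed. Take them from mildly acidic water to pH 7.4 and, within seconds, expect a peak roughly 20 nm bluer and 20% lower. This is an equilibrium that acid reverses, whereas actual decomposition at that pH generally takes hours.

Your denominator must therefore be the sample in its test buffer, read straight after mixing. Using your stock spectrum would scale the whole curve down to about four fifths of its proper height.

Bring the buffer to the assay temperature, blank on it, add particles, mix, and get a reading inside a minute. Stay at one wavelength, ideally the buffer peak, and plot:

Percent remaining = 100 × A(in buffer at time t) / A(in buffer just after mixing).

Do this separately for every replicate and every buffer, and watch for pH drift, which also moves the signal. Particles differ, so collect several early points. If they fall quickly, as they may in your more basic buffers, extend the curve back to the mixing time and use that intercept.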